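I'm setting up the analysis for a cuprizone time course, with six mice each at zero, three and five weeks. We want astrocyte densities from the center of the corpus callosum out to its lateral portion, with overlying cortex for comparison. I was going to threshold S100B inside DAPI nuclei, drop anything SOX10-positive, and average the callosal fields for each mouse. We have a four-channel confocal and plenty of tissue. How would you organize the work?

The biggest gain will come from reconsidering S100B before you image everything. It works well at the demyelinating midline, but laterally a third or more of GFAP-positive astrocytes can lack it, including at week zero. Your SOX10 filter removes oligodendroglia without bringing those astrocytes back. If the unlabeled share moves over time, your curve could show a false rise or flatten a real one.

Begin by splitting the analysis into midline, lateral callosum and cortex, sampling the same mediolateral positions in every mouse. Pencil in S100B with SOX10 exclusion centrally and GFAP for lateral lesions. Avoid GFAP for the cortical comparison, because healthy protoplasmic astrocytes often show none. ALDH1L1 may serve more broadly once validated in your tissue.

Next, put GFAP, S100B, SOX10 and DAPI on extra sections from all three time points. In each region, classify SOX10-negative cells as G for GFAP only, S for S100B only, or B for both. S100B covers (S+B)/(G+S+B), and GFAP covers (G+B)/(G+S+B). Treat these as best cases, since astrocytes with neither protein escape you. Give each region one marker that stays high and steady throughout the time course.

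Then fit the software to that choice. A nuclear threshold will fail for GFAP, which lies outside the nucleus. Build three-dimensional nuclear masks, measure a surrounding shell, and accept only signal that continues into a cell body or its processes. Reactive fibers brush past unrelated nuclei, so test against blinded hand counts at every time point and switch to manual counting if necessary. A match says nothing about unstained cells.

Finally, label your graphs as marker-positive astrocytes. GFAP can miss cells and climbs with reactivity, so a claim about total number needs an independent marker. These checks are sensible precautions rather than a validated protocol, and the lateral shortfall is too sparsely documented to serve as a numerical correction.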